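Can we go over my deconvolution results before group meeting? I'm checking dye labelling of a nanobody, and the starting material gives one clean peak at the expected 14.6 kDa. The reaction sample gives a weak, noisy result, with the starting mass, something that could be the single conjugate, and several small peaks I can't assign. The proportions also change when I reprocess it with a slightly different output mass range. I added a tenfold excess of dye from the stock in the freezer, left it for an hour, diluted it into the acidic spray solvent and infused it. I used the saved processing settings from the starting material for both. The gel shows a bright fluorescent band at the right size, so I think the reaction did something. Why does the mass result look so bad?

Most likely you infused the whole reaction mixture, so free dye, its solvent and buffer salts are suppressing the protein signal. Deconvolution then fits noise, which explains why the proportions move. The gel separates those contaminants and supports labelling, but even a small labelled fraction can look bright.

1. Clean up the sample first. Use a 7 kDa cutoff desalting spin column, twice if needed, into 50 to 100 mM ammonium acetate. Infuse at about 5 µM in 50% acetonitrile with 0.1% formic acid, and treat the starting material identically.

2. Check the raw spectrum. Strong low m/z ions over a weak envelope point to suppression. A good envelope points to the saved settings, especially if it has shifted, as DMSO or DMF from the stock can cause. Adjust the input m/z and charge ranges, and try an output of 13 to 20 kDa. Trust only masses supported by several consecutive charge states.

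3. If the signal remains weak, spin the sample and look for a coloured pellet, since hydrophobic conjugates can precipitate. If so, try a threefold dye excess. Otherwise, use LC-MS on a C4 column.

For group meeting, show the gel and say that labelling is indicated but not yet quantified. Absorbance after cleanup, corrected for dye at 280 nm, will give you an average degree of labelling.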